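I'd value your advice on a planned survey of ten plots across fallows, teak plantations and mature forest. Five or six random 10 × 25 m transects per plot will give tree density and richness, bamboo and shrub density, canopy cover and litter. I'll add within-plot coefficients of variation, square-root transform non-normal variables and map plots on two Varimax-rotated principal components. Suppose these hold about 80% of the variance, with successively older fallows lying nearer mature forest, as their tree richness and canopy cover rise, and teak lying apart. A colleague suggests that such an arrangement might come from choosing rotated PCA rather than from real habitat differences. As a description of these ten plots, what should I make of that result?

For your colleague to be right, the method would have to create the spacing between plots. Varimax only turns the two retained axes, changing their loadings while leaving the plots' relative positions intact. PCA also knows nothing of fallow age or land use, and with about 80% of the variance retained, the map should preserve the main differences. The rise in measured tree richness and canopy cover supports the same ordering without any ordination.

I would take the arrangement as a sound description of these ten plots: older fallows increasingly resemble mature forest in the features you measured, while the teak plantations form a distinct habitat.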